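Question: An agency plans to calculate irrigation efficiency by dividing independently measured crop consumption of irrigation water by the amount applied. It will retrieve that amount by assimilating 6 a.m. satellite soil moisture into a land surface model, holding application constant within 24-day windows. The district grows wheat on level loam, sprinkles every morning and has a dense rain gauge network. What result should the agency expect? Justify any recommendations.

Model answer: The time course of the input is assumed, and only its size is fitted. When an assumed form is too simple, fitted values shift to conceal the defect. Thus neutron scattering can exaggerate the interface in oil–water mixtures, probably because the model lacks a layer formed by sugar surfactants.

Here the simplification is round-the-clock watering, and the shifting value is the denominator. If it rises by half, a district that is 75% efficient appears 50% efficient, and is wrongly judged wasteful.

An error that large is plausible. Morning pulses can maintain higher mean modeled moisture than equal continuous input, and each 0.01 cm³/cm³ can demand 20% or more extra water. Because findings are inconsistent between laboratories, the agency should test its own model on a synthetic morning-watered season, using both schedules. It should score seasonal bias, since correlation can stay excellent, and calculate efficiency from a retrieval that uses the real sprinkling hours.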